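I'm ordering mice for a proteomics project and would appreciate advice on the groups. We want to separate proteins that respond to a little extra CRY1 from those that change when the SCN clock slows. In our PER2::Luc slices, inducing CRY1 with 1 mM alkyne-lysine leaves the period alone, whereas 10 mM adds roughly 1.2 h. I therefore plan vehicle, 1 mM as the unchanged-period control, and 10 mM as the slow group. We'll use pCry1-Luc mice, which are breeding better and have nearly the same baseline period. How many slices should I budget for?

Your control dose was chosen in mice whose PER2, a binding partner of CRY1, is fused to luciferase. The mice you are ordering have native PER2 and appear more sensitive to added CRY1, even with a similar baseline period. Your 1 mM group will probably slow down too, so you could wrongly label its protein changes as independent of period. Settle that before placing the full order.

1. Revise the predictions by adding 0.7–1 h. Expect close to an hour of lengthening at 1 mM and about two hours at 10 mM. Scaling up the old null result would miss the change in threshold.

2. Pilot both lines with one virus batch. Keep 1 mM and add lower concentrations, perhaps 0.1 and 0.3 mM. The evidence for the line difference is narrow, and the fusion has not been shown to cause it, so let your pilot replace my estimates.

3. Power the period measurement for a cautious 0.6 h effect at 1 mM. Two comparisons against vehicle at 80% power need about 19 × (SD/effect)² + 1 slices per group. That is 15 if your SD is 0.5 h, but 27 if it is 0.7 h. Check the tissue requirement for proteomics separately.

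4. Budget about 25% extra at 10 mM, so 15 becomes 19. Damping tends to be stronger in pCry1-Luc, and some slices may lose a measurable period. Include 5 mM as a backup slow group and report all exclusions.

5. In slices you are not harvesting, confirm that lengthening lasts several cycles, reverses on washout, and also appears in a calcium recording. A fixed reporter delay would shift phase without changing the steady-state period.

6. Accept a control dose only if CRY1 is detectably induced and the confidence interval excludes a period change large enough to matter. If no dose qualifies, redesign that comparison before paying for mass spectrometry.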